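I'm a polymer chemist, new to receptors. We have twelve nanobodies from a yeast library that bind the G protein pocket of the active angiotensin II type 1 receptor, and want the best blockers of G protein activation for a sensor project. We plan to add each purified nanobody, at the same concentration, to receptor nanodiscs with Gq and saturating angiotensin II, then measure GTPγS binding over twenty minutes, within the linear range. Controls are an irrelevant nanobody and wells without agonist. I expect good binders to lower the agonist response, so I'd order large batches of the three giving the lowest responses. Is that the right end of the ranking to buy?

The signal arises when activated receptor engages Gq, prompts GDP release and lets GTPγS bind. A nanobody occupying the G protein pocket should interrupt this sequence and lower the signal.

One possible complication is that these nanobodies stabilise the active receptor and can increase agonist affinity, which might seem to favour a higher response. However, angiotensin II is already saturating, so there is little occupancy to gain, and a receptor held active by a nanobody in that pocket cannot simultaneously engage Gq there.

Access is also unlikely to distort the ranking. Nanodiscs expose both faces of the receptor, and adding purified nanobodies at equal concentration avoids the expression and folding differences that would arise inside cells. Gq exchanges nucleotide slowly on its own, and the wells without agonist establish the background. Reading within the linear range keeps partly blocked reactions from catching up with the control, while the irrelevant nanobody accounts for general effects of added protein or its buffer.

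The remaining limitation is resolution. If several nanobodies suppress the response completely, their order will reflect noise. They would all be good blockers at that concentration, and retesting just those at a lower concentration would separate them.

Yes, the low end is very likely the right one. Run the assay as planned and buy the three giving the lowest agonist responses relative to the irrelevant nanobody.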